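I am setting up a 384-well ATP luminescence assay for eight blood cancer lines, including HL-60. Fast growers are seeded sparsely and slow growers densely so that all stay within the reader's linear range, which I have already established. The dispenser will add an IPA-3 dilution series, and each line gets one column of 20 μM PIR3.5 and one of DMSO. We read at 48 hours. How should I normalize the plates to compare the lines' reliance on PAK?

Most people would set the PIR3.5 column to 100% viability and rank the fitted IC50 values. However, PIR3.5 can wipe out most of an HL-60 culture while IPA-3 spares the majority, so that denominator could yield viabilities of several hundred percent. Your unequal seeding also confounds the ranking, because sparser cells can accumulate more IPA-3.

1. Choose one density that keeps all eight lines in the linear range, and normalize each to its own DMSO wells.

2. Before screening, test both compounds at 5, 10 and 20 μM for 48 hours in every line. Confirm death with propidium iodide, since ATP also reflects growth and metabolism. This step matters most, because too little is known about PIR3.5 toxicity to predict which lines will show it.

3. Keep PIR3.5 where it stays close to DMSO, as evidence against shared redox toxicity. Elsewhere, record its toxicity and leave it out of the calculations. The mechanism of IPA-3 in those lines remains open.

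4. Prepare a companion plate for flow cytometry, pooling wells as needed. One hour after dosing, measure IPA-3's own fluorescence in unstained cells, exciting at 405 nm and collecting at 450 nm. Calculate relative concentration as (treated mean − untreated mean) / diameter³. Plot viability against this as well as the dispensed dose, to see whether apparent resistance follows low accumulation.

5. Scale up matching cultures for two-hour blots of phospho-PAK2 Ser141 and phospho-cofilin Ser3, each against its total protein. Later samples lose PAK as cells die. Check that inhibition and killing span similar doses.

6. Retest with a chemically unrelated PAK inhibitor or a knockdown, assessed by residual phospho-PAK. Describe a line as reliant on PAK only if a similar loss of activity kills it again.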